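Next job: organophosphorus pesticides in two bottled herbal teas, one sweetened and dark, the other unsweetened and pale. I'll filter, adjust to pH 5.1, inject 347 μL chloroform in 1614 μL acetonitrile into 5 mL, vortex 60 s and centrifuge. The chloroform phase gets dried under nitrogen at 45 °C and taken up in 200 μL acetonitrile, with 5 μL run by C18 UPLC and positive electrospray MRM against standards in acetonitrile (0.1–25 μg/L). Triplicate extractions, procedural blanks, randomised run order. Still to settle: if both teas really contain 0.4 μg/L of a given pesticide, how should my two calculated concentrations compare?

Your extraction concentrates the sample 25-fold, so 0.4 μg/L becomes 10 μg/L at full recovery, comfortably within your calibration.

The dark, sweet tea could suppress ionisation more, and neither solvent standards nor procedural blanks would reveal it. However, sugars and most brown, polar pigments stay in the water during chloroform extraction, and traces of sugar elute well ahead of most organophosphates on C18. Caffeine and flavour compounds can carry over, but would need to coelute with your pesticide in quantity. From a dilute drink, I'd expect signal changes of roughly 10–20% or less, rather than a severalfold difference.

Recovery could also differ because sugar alters partitioning, but hydrophobic pesticides already strongly favour chloroform, leaving little room for change. Poor extraction of very polar compounds such as acephate, or evaporation of dichlorvos, would lower both results similarly.

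Your two concentrations should therefore agree within ordinary method variation, roughly 10–20%, and lie near or a little below 0.4 μg/L for typical organophosphates after dividing by 25. Collect the chloroform phase completely and stop drying promptly. Spiking each tea before and after extraction will document recovery and matrix effect, but I wouldn't expect colour or sweetness to separate them materially.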